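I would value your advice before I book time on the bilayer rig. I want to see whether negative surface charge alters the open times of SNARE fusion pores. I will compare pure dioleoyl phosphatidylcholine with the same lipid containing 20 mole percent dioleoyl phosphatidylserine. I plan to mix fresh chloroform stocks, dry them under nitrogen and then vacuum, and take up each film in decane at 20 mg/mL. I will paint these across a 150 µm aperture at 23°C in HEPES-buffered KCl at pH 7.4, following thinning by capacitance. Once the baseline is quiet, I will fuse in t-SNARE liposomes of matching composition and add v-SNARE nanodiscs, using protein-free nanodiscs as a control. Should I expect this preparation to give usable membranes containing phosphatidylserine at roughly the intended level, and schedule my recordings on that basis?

The phosphatidylserine has to get through two steps to reach your bilayer, dissolving in decane and then staying in the film as it thins. A charged lipid on its own can be awkward to take up in an alkane, but yours will be the minor component, mixed with a fourfold excess of phosphatidylcholine in chloroform before drying. The two should disperse together at 20 mg/mL, which is an ordinary painting concentration. The vacuum step deals with residual chloroform, and fresh stocks make oxidation a small concern.

Could the lipids separate once painted? They have identical oleoyl chains, and both are far above their melting transitions at 23°C, so there is little to drive them apart. Calcium can cluster phosphatidylserine, but the buffer you describe contains none. At pH 7.4 the headgroup carries one net negative charge, and potassium screens that charge without binding strongly.

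The thin film does exchange lipid with the thick rim of solution around the aperture, so its composition need not be exactly that of your stock. With matched chains and plenty of salt, however, I would expect a modest shift at most, nowhere near enough to erase the contrast between zero and 20 percent. Your t-SNARE liposomes match the membrane they join, so their fusion will not dilute the charge. Nanodiscs could contribute some lipid locally, but far too little to change the membrane as a whole.

Retained decane makes painted bilayers thicker than solvent-free ones and may affect absolute open times. Both of your compositions have the same solvent and chains, though, and you are already following capacitance, which would reveal a film that thinned poorly or a large thickness difference between them.

So yes, I would expect usable membranes with roughly the intended phosphatidylserine content. I am confident of that, though less sure how often you will catch pores, which depends on the protein preparations. Report 20 mole percent as the nominal composition, and book the rig with the preparation as it stands.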